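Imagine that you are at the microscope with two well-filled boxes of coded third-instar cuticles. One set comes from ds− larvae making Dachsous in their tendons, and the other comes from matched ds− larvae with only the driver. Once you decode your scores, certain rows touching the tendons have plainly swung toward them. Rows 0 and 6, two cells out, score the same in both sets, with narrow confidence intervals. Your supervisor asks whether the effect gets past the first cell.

The outer rows have not moved, and that settles how we proceed. Had they shifted, you would need to ask whether they also shift when signalling is impossible. You would express the same construct in larvae lacking Fat and compare those with their own baseline. But that control guards against mistaking a distant change for relay, and you have no distant change to explain.

So take the ordinary row-by-row differences and report them with their intervals. Tell your supervisor that immediate neighbours repolarise with no detectable spread, although an effect small enough to fit inside those intervals remains possible.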